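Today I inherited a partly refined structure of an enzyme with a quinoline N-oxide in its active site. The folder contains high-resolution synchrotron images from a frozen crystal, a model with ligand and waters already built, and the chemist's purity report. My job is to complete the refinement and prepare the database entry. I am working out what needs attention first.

Ordinarily I would trust the purity report and refine with fixed connectivity, but that report says nothing about the crystal after exposure. This ligand's oxygen can relocate to carbon, probably yielding the 2-quinolone, and restraints would disguise the error. The beam is the presumed cause, on scant evidence, so I must look for myself.

First I will delete the ligand and nearby waters, compute a simulated-annealing omit map, exclude a ring flip and find which atom carries the oxygen. Checking only for oxygen loss would be incomplete. If the N-oxide model leaves a negative peak on oxygen, I must also look for a positive one 1.2–1.4 Å from a neighboring carbon.

If I find it, I will run matched refinements with separate restraints, using about 1.30 Å for N–O and 1.24 Å for C=O. I will judge by local residuals, oxygen-versus-ring B-factors and hydrogen bonds, because R-free will barely respond.

The entry will define whichever species the density supports and record what was added. If I cannot tell, the N-oxide stays, with that doubt stated.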